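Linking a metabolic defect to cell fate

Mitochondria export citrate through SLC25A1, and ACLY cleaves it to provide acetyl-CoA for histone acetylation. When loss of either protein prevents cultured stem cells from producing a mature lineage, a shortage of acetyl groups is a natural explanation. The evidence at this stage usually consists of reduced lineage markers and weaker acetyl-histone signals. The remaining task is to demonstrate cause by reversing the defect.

Repair the pathway that was interrupted. An alternative supply may be functionally different: ACSS2 raises cellular acetyl-CoA, yet together with acetate it deepens the ciliation defect of airway cells deficient in SLC25A1.

For carrier loss, compare wild-type and transport-dead add-backs at matched protein levels. Then provide citrate directly. Cells without an uptake system need SLC13A5, tested with and without citrate, and the intracellular increase must be verified. Partial restoration is a realistic outcome. For ACLY loss, restore the enzyme, since citrate lies upstream of the block.

Assess accessibility and H3K27 acetylation at lineage genes early, and count mature cells later. Include a second lineage to reveal any general arrest.

Acetate substitution deserves its own experiment, because it varies with cell type and outcome. Manipulate ACSS2 and acetate independently in control and deficient cultures, remembering that basal medium may already contain saturating acetate. Failure leaves an acetyl-CoA mechanism open. Separate pools are a likely explanation, but remain unproven, and injury from overexpression must also be considered.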